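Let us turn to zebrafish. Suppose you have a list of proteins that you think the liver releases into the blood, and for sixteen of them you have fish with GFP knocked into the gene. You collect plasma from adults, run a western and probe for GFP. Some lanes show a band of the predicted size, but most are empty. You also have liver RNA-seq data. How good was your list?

Counting bands cannot tell you, because this assay may miss half or more of real plasma proteins. That figure rests on little evidence, so measure your own. Blot at least five established plasma proteins identically, matching your candidates in tag and in range of abundance, size and processing. The fraction detected is your sensitivity, s, and 1 − s is your false-negative rate. Even a perfect list should give only about 16 × s positives, so judge your count against that. Empty lanes remain inconclusive, and you cannot assume that plentiful RNA makes a protein detectable.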